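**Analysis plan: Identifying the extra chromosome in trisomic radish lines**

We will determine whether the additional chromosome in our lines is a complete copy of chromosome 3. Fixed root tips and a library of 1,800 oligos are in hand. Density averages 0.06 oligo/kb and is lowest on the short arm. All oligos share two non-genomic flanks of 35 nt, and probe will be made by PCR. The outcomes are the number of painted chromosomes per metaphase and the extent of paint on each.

A rushed analysis could score an intact chromosome as truncated because its sparse arm is too dim. Adding one labelled secondary oligo per flank only partly solves this. Both PCR strands hybridize, so there are four sites to fill: two flanks and their two reverse complements.

The maximum number of dyes per strand is 1 + 2 × (flanks occupied), giving one, three or five with zero, two or four dual-labelled secondaries. We will use all four. They can anneal in solution, but this is not expected to cancel the gain, whereas omitting the complements sacrifices a theoretical 40% of the signal.

1. We will shorten each flank sequence by the 2 nt bordering the genomic segment to make room for the dye.
2. We will obtain both 33-mers and both reverse complements, labelled at each end with the primers' fluorophore, and combine them as a 10 µM working solution.
3. The library will be amplified with labelled 20-nt flank primers and column-purified. It will stay double-stranded, because exonuclease treatment adds work with little expected benefit.
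4. About 1 µL each of probe and premix will go into standard formamide, SSC and dextran sulfate mix, totalling 18–20 µL.
5. The whole mixture will be denatured, applied to denatured slides, incubated overnight at 37°C and washed normally. No second hybridization is required.
6. Before scoring, we will image slides with zero, two and four secondaries at identical exposure, expecting intensity to rise in that order. This check matters because the supporting evidence is narrow and dye counts are only upper bounds.
7. We will judge coverage on the short arm, titrate amounts against background, and then count and measure painted chromosomes under the chosen conditions.

Repetitive regions lacking oligos will remain dark and will not be scored as deletions.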